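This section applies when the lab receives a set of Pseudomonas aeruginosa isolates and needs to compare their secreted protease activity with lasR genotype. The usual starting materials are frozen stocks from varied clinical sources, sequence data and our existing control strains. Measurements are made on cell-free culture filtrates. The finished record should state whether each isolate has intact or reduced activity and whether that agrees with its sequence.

1. **Plan to test both casein and elastin.** This choice matters most. Hide powder azure, the customary general substrate, can give normal readings for deficient clinical isolates even when it distinguishes a reference pair.
2. **Standardize the filtrates.** Grow replicates identically, for example for 24 hours, dilute filtrates with medium to equal harvest OD600 equivalents and thaw them only once. Otherwise, growth and handling can mimic protease loss.
3. **Include controls.** Sterile medium and filtrate held at 95°C for 10 minutes reveal background. Parent and lasR mutant pairs, ideally including clinical ones, check discrimination. This matters because the evidence is limited and neither assay is guaranteed to catch every mutant.
4. **Measure casein clearing.** Load 30 µL onto a 6 mm paper disk on skim milk agar, incubate for 16 hours at 37°C and record the diameter minus 6 mm. This captures several LasR-regulated enzymes.
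5. **Measure elastin digestion.** Combine 100 µL of filtrate with 10 mg of Elastin-Congo Red and 900 µL of buffer (100 mM Tris, 1 mM CaCl₂, pH 7.5). Shake for 6–18 hours at 37°C, centrifuge and record blank-corrected A495. This mainly captures LasB. Without elastin, report only caseinolytic activity.
6. **Calibrate both assays with wild-type dilutions.** These give the usable range and relative activities, since doubling the enzyme does not double a zone.
7. **Set thresholds blind to genotype.** No universal cutoff exists, so use the gap between proficient and deficient controls, allowing for replicate variation.
8. **Assign the result.** Record intact when both activities are retained and reduced when both are low. Repeat borderline or split results, and report persistent splits by substrate. A normal hide reading never reverses a reduced call.
9. **Review mismatches with genotype.** Metallic sheen and low 3-oxo-C12-homoserine lactone support LasR deficiency. Retain confirmed mismatches, because alleles and regulons differ among strains.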